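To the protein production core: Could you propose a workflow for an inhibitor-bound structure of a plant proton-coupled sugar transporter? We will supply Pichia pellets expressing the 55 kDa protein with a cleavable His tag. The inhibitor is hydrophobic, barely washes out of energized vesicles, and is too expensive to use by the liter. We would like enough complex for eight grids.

Reply: Your evidence for durable binding comes from an energized bilayer, which our first steps will destroy. A compound's behavior there may not predict whether it loads in lysate or stays on through columns. If we simply added yours to the pellets, we could hand you empty protein labeled as a complex.

We can't say that this will happen, but it can with yeast-expressed VMAT2 and its nearly irreversible inhibitor reserpine. The cause is unresolved, and not every lab sees it. Usefully, reserpine can still bind the purified material, even though the gradient that stimulates binding is gone.

We therefore propose to purify first, then incubate with 100 µM inhibitor, in molar excess, for two hours on ice. Make four grids from that sample and four from an undosed portion, and check for a difference in pocket density.

We can also try a small extraction with drug. A heavier peak would not demonstrate binding or oligomers, since it may contain a host complex, so we would identify it by mass spectrometry against Pichia proteins. If it proves uniform enough to aid alignment, we would dose twice, at extraction to obtain the particle and after purification to load it.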